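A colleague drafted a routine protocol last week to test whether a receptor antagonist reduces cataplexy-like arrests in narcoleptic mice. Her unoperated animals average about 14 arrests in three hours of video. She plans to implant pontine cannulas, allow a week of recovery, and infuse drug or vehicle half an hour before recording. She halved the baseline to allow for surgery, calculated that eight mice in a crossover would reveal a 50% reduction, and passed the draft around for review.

Pontine cannulation plus a vehicle infusion shortly before recording can remove about 95% of arrests. Her control sessions should therefore be planned at 0.7 arrests, a tenth of what she assumed, with half or more containing none. The antagonist would have almost nothing to suppress.

For 80% power at a two-sided 5% level, a crossover needs about n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, where m is each mouse's total expected vehicle count and R is the rate ratio. With m = 0.7 and R = 0.5, that is roughly 70 mice, before extra session variability. She should also check vehicle rates of 2% and 10% of baseline.

Evidence for the size of this loss is thin, so she should record pilot mice before surgery, after recovery without infusion, and after vehicle. If arrests collapse, she must raise the vehicle rate before testing suppression. Longer recovery, habituation, remote infusion and palatable food are untested options to pilot. As drafted, the protocol could probably detect only a large increase.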